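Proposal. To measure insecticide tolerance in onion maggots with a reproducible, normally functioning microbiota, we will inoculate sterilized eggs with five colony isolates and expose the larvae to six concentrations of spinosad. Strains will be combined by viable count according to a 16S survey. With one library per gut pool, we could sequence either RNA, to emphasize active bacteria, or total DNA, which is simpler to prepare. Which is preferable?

Review. The survey will serve as a dispensing list, so it should measure something close to what is dispensed. A quantity that rises and falls with each individual's physiology is a poor guide to how many individuals there are. Those with high values get overrepresented in the reconstruction.

You will dispense cells, whereas RNA reads reflect cell number multiplied by ribosome content. In this insect they can overstate the dominant genus and greatly understate others. The resulting mixture can leave fewer survivors than having no bacteria, although the same strains in DNA-based proportions can perform much like the natural community. You could end up measuring tolerance in already sick larvae and reporting it as normal.

I recommend DNA. Extract it from replicate pools with a bead-beating soil kit, and calculate each share as that member's mean abundance over the sum for the chosen members. This raises the leader's share, so add members if it lands far above its surveyed range. Equalize viable densities in nutrient-free buffer before mixing.

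The evidence is narrow and other groups' findings vary, so validate the mixture without insecticide first. Compare survival and weight with natural-community and germ-free controls in replicate dishes, and culture survivors' guts to check composition. If the larvae fare badly, lower the dominant strain's share and retest before starting the spinosad series.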